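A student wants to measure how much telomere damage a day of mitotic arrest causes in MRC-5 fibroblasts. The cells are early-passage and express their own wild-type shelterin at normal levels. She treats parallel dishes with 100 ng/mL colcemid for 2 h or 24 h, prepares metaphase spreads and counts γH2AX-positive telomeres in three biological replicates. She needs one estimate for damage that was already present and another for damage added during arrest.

Question 1. When would the 2 h count be a poor estimate of pre-existing damage, and does that apply here?

Answer: It misleads when mitotic deprotection begins well before its normal lag of about four hours. Certain TRF2 basic-domain substitutions appear to cause this, which is why shelterin mutants need their interphase nuclei scored directly. Her cells have unaltered shelterin, so the normal lag applies and she can treat the 2 h foci as inherited from interphase.

Question 2. How should she calculate her two estimates?

Answer: In each replicate, inherited damage is the mean number of positive telomeres per metaphase at 2 h. Arrest-induced damage is the 24 h mean minus the 2 h mean. She should report the average of each across the three replicates, together with its variation.

Question 3. What can she conclude if the difference is consistently positive?

Answer: She can conclude that prolonged mitotic arrest deprotects telomeres in these cells. The short treatment ends before that process normally starts, so her existing spreads answer the question.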